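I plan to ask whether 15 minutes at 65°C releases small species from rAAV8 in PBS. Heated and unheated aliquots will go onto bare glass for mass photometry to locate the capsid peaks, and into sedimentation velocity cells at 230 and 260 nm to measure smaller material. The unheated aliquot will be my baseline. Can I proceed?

An untreated baseline becomes unreliable whenever treatment changes the measurement's background. This happens with rAAV8 on glass: transient capsid contacts probably generate false counts below 2 MDa, and heating suppresses them as the capsids become sticky. Subtraction then understates the damage.

For that to affect you, the estimate of small material would have to come from landing events. Yours comes from absorbance as particles move through solution, where a capsid leaving a surface cannot masquerade as a slowly sedimenting fragment.

Your baseline is therefore appropriate, and you can proceed. Run both aliquots at the same rotor speed and temperature, integrate the material slower than capsids, and report the difference.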